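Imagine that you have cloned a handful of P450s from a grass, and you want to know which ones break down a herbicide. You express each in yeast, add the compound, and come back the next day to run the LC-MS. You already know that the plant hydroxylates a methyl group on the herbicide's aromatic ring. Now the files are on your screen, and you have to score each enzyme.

If you pull out the plus-sixteen trace and stop, you may score an active enzyme as dead. Its product is a primary alcohol, and you have left it in living cells for hours. It can become an aldehyde and then a carboxylic acid. You may object that yeast is good at reducing aldehydes. It is, but picture two connected basins, one with a drain. Alcohol and aldehyde flow back and forth, and acid formation can empty both.

So begin on paper. Account for any ester hydrolysis, then add 15.995 daltons for the alcohol, 13.979 for the aldehyde and 29.974 for the acid. With CYP81s and pinoxaden at 24 hours, bet on the acid, whose protonated ion is at 347.160. That bet rests on a narrow range of conditions. For other herbicides, keep both alcohol and acid in mind, and remember that phenols and secondary alcohols cannot take this route.

Look in the medium, and expect small peaks. Demand more acid than the empty vector gives, and confirm it with fragments or a standard. To explore the route, look for the alcohol at one, three and six hours, and feed it to empty-vector yeast to see whether the host makes acid. Acid that depends on your P450 supports the first hydroxylation. It doesn't tell you which enzyme finished the job, or what dominates in a leaf.

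What if you still see nothing? Check that the enzyme works on something easy, such as tralkoxydim for a CYP81. But even cells that pass can miss activity toward your herbicide, so make microsomes. And if your negative came from microsomes, try live cells, because the failure goes both ways. When the answers differ, match the doses and measure uptake. Save specific activities for microsomes with quantified P450, and save the word "inactive" until you have run both assays.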